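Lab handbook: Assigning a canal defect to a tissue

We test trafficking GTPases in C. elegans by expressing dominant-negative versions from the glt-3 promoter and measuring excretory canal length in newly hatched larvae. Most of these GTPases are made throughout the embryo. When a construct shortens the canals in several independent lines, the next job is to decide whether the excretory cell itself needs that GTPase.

Check the driver before assigning a site of action. Although glt-3 and pgp-12 are described as excretory-specific, their reporters are also expressed in other embryonic tissues. Interference or rescue scored at hatching could originate there. Extra lines and single-copy insertions cannot exclude this, because they share the promoter.

1. Define when the gene must act. Canal outgrowth begins in the embryo, well before you measure it.
2. Image a reporter for your exact promoter fragment in whole embryos throughout that period, ideally at matching copy number. This step matters most, because clean larvae cannot vouch for embryos. The extra expression is known only qualitatively, so its effect on your construct is uncertain.
3. Change drivers if other cells light up. The 785 bp upstream of the T28H11.8 start codon gives detectable expression only in the excretory cell, from the threefold stage.
4. Check onset by reporter and single-cell RNA data. T28H11.8 starts hours after the cell is born and may miss lumen initiation, making failed rescue or residual lumen ambiguous.
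5. Test sufficiency by rescuing a mutant with the validated driver. Test necessity by tagging the endogenous protein with ZF1 and expressing ZIF-1 from that driver, which also removes maternal protein.
6. Compare hatching with and without the tag, because endogenous ZIF-1 degrades tagged proteins in early somatic cells. If the protein is needed then, use zif-1(gk117).
7. Confirm that tag-only, no-driver animals and driver-only animals have normal canals, so that neither component explains the defect.
8. Verify that the protein leaves the excretory cell but remains in its neighbors. Place the tagged allele over a null, since a worse phenotype suggests incomplete depletion.

Until you have support from a validated driver, specific depletion or mosaics, record the result as consistent with action in the excretory cell.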